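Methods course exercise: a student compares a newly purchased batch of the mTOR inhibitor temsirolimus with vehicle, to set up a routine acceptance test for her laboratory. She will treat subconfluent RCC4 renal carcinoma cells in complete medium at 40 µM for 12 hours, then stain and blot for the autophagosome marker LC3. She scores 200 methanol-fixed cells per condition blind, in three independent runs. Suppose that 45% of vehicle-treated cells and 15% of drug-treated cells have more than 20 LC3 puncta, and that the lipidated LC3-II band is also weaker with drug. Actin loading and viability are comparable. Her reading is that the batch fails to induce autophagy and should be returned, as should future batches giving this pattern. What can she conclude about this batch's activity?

I have puncta-positive cells falling from 45% to 15%, with a weaker LC3-II band. Blind scoring over three runs makes counting bias unlikely, and comparable actin and viability argue against underloading or cell death. Methanol might affect the staining, but it cannot explain the blot. I accept that there is less LC3-II.

Where has it gone? LC3-I is lipidated onto forming autophagosomes, which fuse with lysosomes. The inner pool is then degraded, while the outer pool is delipidated and recycled. What she sees at 12 hours is therefore the balance of formation and removal. Less could mean that formation has slowed, or that turnover has accelerated and drawn down the pool.

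Is the second possibility realistic here? Nearly half the vehicle cells are already full of puncta in complete medium, so there is a large pool to clear. Inhibiting mTOR promotes lysosomal activity as well as autophagosome formation, and 12 hours allows many rounds of turnover. An active batch could well give this result. An inert one should simply resemble vehicle, so the threefold drop suggests that something is acting.

Can I pass the batch, then? Temsirolimus inhibits mTORC1 at nanomolar concentrations, so 40 µM could have off-target effects, and even a mostly degraded batch might saturate the target. Establishing induction would require comparing LC3-II accumulation in both arms during a short lysosomal block, for example with bafilomycin A1. Even that would not establish potency at this dose.

She can conclude only that the batch lowers steady-state LC3-II and puncta, which is compatible with increased autophagic flux but does not prove it. I would not return this or any future batch on that pattern. She should keep it and base acceptance on loss of S6 kinase Thr389 phosphorylation across a nanomolar dilution series.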